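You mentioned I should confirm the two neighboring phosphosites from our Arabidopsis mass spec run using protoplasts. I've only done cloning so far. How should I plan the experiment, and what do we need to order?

I'd express four tagged versions of your protein: wild type, each single alanine mutant and the double. First check the spectra with your facility, since neighboring sites can be one ambiguously placed phosphate. Clone into a small 35S or UBQ10 vector with an HA or FLAG tag, and sow Col-0 now, as you'll need unstressed plants about four weeks old.

Follow Yoo, Cho and Sheen (2007, Nature Protocols). Order Cellulase R-10, Macerozyme R-10, PEG 4000, mannitol, MES, BSA, the buffer salts, 75 µm mesh, round-bottom tubes and a maxiprep kit. For detection, get a tag antibody and beads, protease and phosphatase inhibitors, lambda phosphatase and Phos-tag acrylamide.

Practice with GFP until at least half the cells light up, using cut tips because protoplasts burst easily. Use about 20,000 cells and 10 µg of clean DNA per transfection, scaling up five- to tenfold for blots. Express overnight, then apply any treatment used for the mass spec.

Run all four, plus untransfected and phosphatase-treated controls, on ordinary and 25 to 50 µM Phos-tag gels, keeping EDTA out of the samples. Phosphatase-sensitive bands that change in each single mutant and disappear in the double support both sites. Repeat with three preparations. If the bands won't resolve, immunoprecipitate the wild type for targeted mass spec, which also avoids one mutation affecting its neighbor.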